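Seeing intact ribosomal RNA, a hasty reader would declare an RNA-cutting Cas13d enzyme free of bystander damage. It may actually disturb more genes than an enzyme that does fragment ribosomal RNA, possibly because the two prefer different substrates.

It is equally tempting to call cells uninfected when a foamy virus indicator stays off. The indicator needs the viral protein Tas, whose activity most infected cells can lack, probably through silent or faulty genomes. Both mistakes equate a process with one of its optional effects.

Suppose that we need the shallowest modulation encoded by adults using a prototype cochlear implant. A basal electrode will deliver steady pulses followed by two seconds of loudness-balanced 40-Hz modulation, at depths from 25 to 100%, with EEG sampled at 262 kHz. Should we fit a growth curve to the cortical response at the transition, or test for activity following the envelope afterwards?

The first option needs the brain both to encode a stimulus and to react visibly to its arrival. Any such added requirement can turn positives into negatives, making the change response the counterpart of fragmentation or Tas. With apical stimulation in one existing make, it usually vanishes below full depth despite encoding, for unknown reasons. We should suspect that the prototype would also receive inflated or indeterminate thresholds.

Prefer the 40-Hz steady-state response, and check that choice by scoring both measures in the same pilot trials. If the suspicion holds, it should persist at depths where the change response fails. Here, however, the alternative can be faked by the device. Verify that the prototype's artifact ends between pulses, interpolate across it before filtering, and use the opposite mastoid. Record full-depth modulation at 34, 37, 40 and 43 Hz in everyone, and accept responses only where the phase slope implies about 30–50 ms, since artifact has almost no delay.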